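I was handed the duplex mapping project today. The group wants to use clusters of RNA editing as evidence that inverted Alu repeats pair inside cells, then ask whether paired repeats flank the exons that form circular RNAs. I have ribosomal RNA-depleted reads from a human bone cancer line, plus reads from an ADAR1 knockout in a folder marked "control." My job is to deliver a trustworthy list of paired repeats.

These mismatches arise when an ADAR enzyme converts adenosine to inosine in double-stranded RNA, and the inosine is read as G. My repeats sit in introns, where nuclear ADAR2 can reach them too. It can support approaching half of clustered Alu editing unaided, even in non-neural cells. If I subtract everything in that control folder, I could erase the very duplexes I need.

So I need cells lacking both ADAR1 and ADAR2. I'll define regions from pooled wild-type reads, linking like mismatches within 100 nucleotides and demanding five sites. Then I'll compute G/(A+G) across their reference adenosines in each genotype. A loss of 85% or more in the double knockout puts a region on my list. No real change means a false call, while partial loss or sparse reads means I can't say. The single knockout just supplies an ADAR1-dependence column.

I shouldn't assume our line has much ADAR2 activity, because the literature is mixed. I'll check how much intronic signal separates the two knockouts. Until then, persistent clusters stay unresolved unless variants or misalignment account for them.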